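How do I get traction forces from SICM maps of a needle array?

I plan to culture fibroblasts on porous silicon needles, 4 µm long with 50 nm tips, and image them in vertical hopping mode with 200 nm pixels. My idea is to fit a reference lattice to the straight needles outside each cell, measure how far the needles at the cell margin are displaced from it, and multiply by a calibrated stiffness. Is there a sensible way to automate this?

A hopping scan builds its heights by advancing the pipette until the ion current drops to a setpoint, and it does not register every structure. At your settings, the straight, bare silicon needles vanish. Some cell-covered ones appear, along with ones that look bent or broken. You would lose your reference lattice and calculate forces from a selected remainder. It is also conceivable that the pipette bends shafts itself.

Fix acquisition before automating. On fresh areas, angle the pipette and its hopping axis about 33° above the substrate. Budget hops beyond H/sin θ, which is 7.3 µm for your needle height H, or more over taller cells. Each needle masks around H/tan θ, or 6 µm, so exclude obscured ones. Remove the slope and then rotate the image, because raw needles come out as steps.

This reveals the needles, but does not guarantee displacement accuracy. Run your lattice fit on a cell-free region and compare it with electron microscopy to estimate the error. Convert only deflections clearly larger than that error into forces.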